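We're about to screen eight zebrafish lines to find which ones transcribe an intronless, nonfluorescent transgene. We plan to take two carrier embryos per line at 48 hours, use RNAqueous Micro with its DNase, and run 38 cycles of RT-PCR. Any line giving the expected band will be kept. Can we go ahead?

Not quite yet. A yes-or-no test with enormous amplification depends heavily on removing anything else that can say yes, since even a small remainder scores as positive. All your carriers have the transgene in their DNA, perhaps in many copies, so you could end up raising silent lines.

Change to RNeasy Plus Micro. At this scale its gDNA Eliminator column removes almost all genomic DNA, whereas the RNAqueous DNase leaves more, and digesting twice still leaves some. The evidence is limited and the cause unknown.

Check 2 ng of each RNA by qPCR without reverse transcriptase, against an ordinary gene and a multicopy repeat, with water blanks. The repeat picks up residue that the gene misses. Also run your transgene PCR without the enzyme. If either the ordinary gene or the transgene amplifies, add a heat-labile double-strand-specific DNase and retest before choosing lines.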